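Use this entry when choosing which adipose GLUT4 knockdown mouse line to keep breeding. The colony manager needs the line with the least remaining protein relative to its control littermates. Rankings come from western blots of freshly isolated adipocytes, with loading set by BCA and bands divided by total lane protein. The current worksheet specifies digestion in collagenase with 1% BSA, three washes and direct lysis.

Albumin stays with fat cells despite repeated washes and registers as their own protein, which can reorder your ranking.

1. Delete BSA from the worksheet, digestion included, because carryover lowers normalized GLUT4 and mimics knockdown.
2. Check yield on a control sample divided between the old and new buffers, because evidence that omission is harmless remains sparse.
3. Probe those lysates for BSA. Its nonspecific band at 60–65 kDa can resemble surviving GLUT4 and disguise a good line.
4. Choose breeders using only the roughly 54 kDa band from albumin-free preparations, which avoid both errors.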